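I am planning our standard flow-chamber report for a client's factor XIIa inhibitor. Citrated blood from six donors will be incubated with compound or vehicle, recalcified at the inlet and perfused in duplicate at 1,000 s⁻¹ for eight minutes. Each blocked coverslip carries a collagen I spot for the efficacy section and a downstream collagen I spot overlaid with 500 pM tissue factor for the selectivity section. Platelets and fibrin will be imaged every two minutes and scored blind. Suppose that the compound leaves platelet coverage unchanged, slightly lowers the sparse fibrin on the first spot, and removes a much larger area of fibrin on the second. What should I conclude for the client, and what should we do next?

The tempting reading is that the compound has weak efficacy and poor selectivity, since tissue factor should make fibrin without factor XIIa. Inhibition of thrombin, Xa or VIIa could certainly give this pattern. Unchanged platelet coverage does not exclude it, because adhesion to collagen at this shear needs little thrombin. Donor variation and scoring bias are poor explanations, given the paired vehicle runs and blind scoring, and citrate or recalcification problems should affect both arms alike.

However, the blood reaching my second spot has already crossed the first. Contact activation on that collagen and its platelets, or in the inlet tubing, can generate XIa, IXa and thrombin, which are swept along close to the wall. Blocking the coverslip limits adhesion between spots but does not stop soluble enzymes or activated platelets from travelling. Sparse fibrin on the first spot may simply mean that these products leave before a clot can form. Downstream, they could substantially amplify the coagulation started by tissue factor. A perfectly selective inhibitor would cut off that supply and could remove far more fibrin from the second spot than the first ever had, though findings on whether XIIa inhibition lowers fibrin on collagen with tissue factor vary between labs.

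I also cannot assume that the tissue factor is strong enough to overwhelm this contribution, since 500 pM describes the coating solution and says little about how much remains active on the surface. Carryover seems plausible to me, but neither these images nor more donors in the same layout would distinguish it from off-target inhibition.

I will tell the client that the compound reduces fibrin without changing platelet coverage, and that selectivity is unresolved. Next I will run the two surfaces in separate channels, including corn trypsin inhibitor both alone and with the compound. If the compound spares the isolated tissue factor spot, carryover is the likely explanation. If it lowers fibrin beyond what saturating XIIa blockade achieves, I will report probable off-target activity.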